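Inducible gene deletion is supposed to show us what cells do without a protein. In mouse sperm precursors, the protein can disappear within days, but if the cells need it, they then die. Collect the testes late, and you mostly examine cells that escaped deletion, so the defect looks mild.

Immunologists rank T cell receptors by an activation marker that climbs to a plateau. At four hours a sensitive receptor is well ahead, but overnight a weak one catches up. Both measurements come after the difference has shrunk.

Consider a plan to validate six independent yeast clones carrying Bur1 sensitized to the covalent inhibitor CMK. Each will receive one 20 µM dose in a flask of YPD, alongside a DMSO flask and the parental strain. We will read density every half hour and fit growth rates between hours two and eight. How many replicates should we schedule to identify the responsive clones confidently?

Before counting flasks, look at the gap between the trigger and the measurement. If the effect decays in that gap, replication just gives us a more precise underestimate. Our fitting window is the late testis sample or the overnight reading. With Bur1, substrate phosphorylation can be low at 15 minutes and recovering by 60–90, before our fit even begins. All six clones might be sound and still fail.

The resemblance is only in timing. These yeast probably make new kinase while the available drug runs down, and that leaves a remedy besides sampling sooner. A few cells on a large reservoir of drug-containing agar can stay inhibited for days.

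So put your replicates on plates. Spot threefold dilutions of each clone beside the parent on 10 µM CMK and on 0.1% DMSO, and allow two to three days at 30°C. Pass clones that grow poorly only on CMK, with the parent unaffected. Findings differ among labs, so before scheduling liquid work, blot a substrate in one clone at 0, 15, 60 and 90 minutes.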